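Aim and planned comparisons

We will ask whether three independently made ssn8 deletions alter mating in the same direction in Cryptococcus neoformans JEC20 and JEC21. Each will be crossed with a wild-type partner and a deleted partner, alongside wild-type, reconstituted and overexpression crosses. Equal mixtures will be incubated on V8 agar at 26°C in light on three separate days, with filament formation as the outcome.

Direction will be assigned jointly from early onset and filamentation in the sparse interior of a diluted spread. In this background, ssn8 crosses start about 8 hours ahead of wild type but carry a weaker spot fringe at 18 hours. Scoring that fringe alone could give the same wrong answer for all three deletions.

Each mixture will be both spotted on plates and diluted for tilting across a thinly V8-coated slide. Every parent will also be run alone. We will inspect both formats at 8–9, 18 and 44 hours, photograph interiors at 100–200×, and tabulate edges separately. Crosses will be compared with the same day's wild type, and only filamentation above parental levels will be attributed to mating.

Because laboratories differ in their results, we will check agreement between spots and spreads for each deletion, retaining spots where they agree. We expect earlier onset and more interior filaments despite a reduced 18-hour fringe. Each deletion with that pattern will be classified as derepressed for mating filamentation.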